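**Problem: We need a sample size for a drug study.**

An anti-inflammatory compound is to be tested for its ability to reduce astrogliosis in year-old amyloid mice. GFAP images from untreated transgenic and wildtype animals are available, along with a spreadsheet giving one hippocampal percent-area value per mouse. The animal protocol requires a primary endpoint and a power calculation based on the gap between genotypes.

**Check the endpoint first.** The spreadsheet combines GFAP gained around plaques with any lost elsewhere. The genotype gap can therefore shrink or reverse despite strong focal gliosis. A drug that reduced clusters might then appear to push mice further from normal.

**Remedy:**

1. Reopen the calibrated masks, all made at one threshold. Outline the hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare.
2. Keep connected objects of at least 1400 µm², without watershed or hole filling. Verify on a few images that this starting value preserves clusters and removes most isolated cells, then fix it.
3. For every animal and region, calculate clustered coverage as 100 × Σ kept area / Σ region area. Calculate total coverage likewise from the unfiltered mask.
4. If focal gliosis is the target, power the study on clustered coverage and its variability. Commit to reporting both measures by subregion, since they may point in opposite directions.

**Cautions:** Reduced total coverage is not a consistent finding across laboratories, so examine overlays and test nearby settings in your colony. If the compound alters plaque burden, also examine clustered coverage divided by plaque load in plaque-bearing mice, remembering that the denominator alone can shift this ratio.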